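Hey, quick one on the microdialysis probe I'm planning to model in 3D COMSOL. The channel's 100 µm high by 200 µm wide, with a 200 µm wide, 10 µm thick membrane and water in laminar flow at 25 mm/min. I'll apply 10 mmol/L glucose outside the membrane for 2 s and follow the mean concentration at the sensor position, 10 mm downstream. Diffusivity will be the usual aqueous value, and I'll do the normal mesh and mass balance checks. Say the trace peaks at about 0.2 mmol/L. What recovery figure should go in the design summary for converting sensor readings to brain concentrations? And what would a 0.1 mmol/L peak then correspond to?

Dividing 0.2 by 10 gives 2%, but that only works as a general recovery if the sensor reaches a plateau during the pulse, so the timescales matter.

Your flow is about 0.42 mm/s, giving a 24 s trip to the sensor. With glucose diffusivity near 670 µm²/s, diffusion across the membrane takes roughly 0.15 s. That is fast enough to follow the pulse, although a real membrane will be slower and less permeable than water.

Mixing in the channel takes longer, with distance squared over diffusivity giving about 15 s for the height and 60 s for the width. Glucose therefore spends seconds in streamlines moving at quite different speeds. A rough Taylor dispersion estimate gives an axial coefficient of 0.01 to 0.04 mm²/s, which spreads the pulse to about 5 to 8 s at half height. Dispersion would be minor if that width were well below 2 s, but here it is several times larger. The peak is lowered roughly threefold or fourfold while all the glucose still arrives, so your mesh and mass balance checks will pass.

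Because transport is linear, steady recovery equals the area under the sensor trace divided by the input area, 20 mmol·s/L. A 0.2 mmol/L peak of that width suggests roughly 5 to 8%.

For the design summary, use the plateau recovery from a sustained step, or integrate the whole trace including its tail. Report it with the delay and response width, and label 2% only as the peak response to a 2 s pulse. A 0.1 mmol/L peak has no unique conversion: it means 5 mmol/L for an identical 2 s pulse, roughly 10 mmol/L for a 1 s pulse, or roughly 1 to 2 mmol/L for a sustained change. Actual brain concentrations will also need calibration for membrane and tissue resistance.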